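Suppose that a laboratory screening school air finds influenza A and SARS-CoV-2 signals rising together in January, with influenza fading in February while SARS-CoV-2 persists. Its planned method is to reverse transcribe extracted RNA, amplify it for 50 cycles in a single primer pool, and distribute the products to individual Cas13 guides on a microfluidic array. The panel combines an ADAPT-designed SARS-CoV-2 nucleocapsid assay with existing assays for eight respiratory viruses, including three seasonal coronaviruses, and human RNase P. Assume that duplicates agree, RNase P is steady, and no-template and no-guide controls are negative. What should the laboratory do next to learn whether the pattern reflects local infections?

The obvious reading is that both viruses circulated in the school in January and that SARS-CoV-2 continued after influenza waned.

Could the added nucleocapsid assay be detecting something else in the pool? A false signal would require an unintended product that also closely matched its Cas13 guide. Seasonal coronaviruses are the nearest candidates, but their nucleocapsid sequences differ substantially from that of SARS-CoV-2, and they have their own assays on the panel. Cross-reaction with influenza would make the two signals fade together, whereas they separate in February. Primer artifacts should also appear in the no-template controls, which are negative. Cross-reactivity is therefore an unlikely explanation.

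The straightforward reading holds, and the next step is to compare it with independent records of infection. The laboratory should align weekly detections with confirmed cases among pupils and staff, illness absences, and local clinical or wastewater surveillance, allowing for reporting delays. If those also show a shared January rise followed by declining influenza and persistent SARS-CoV-2, that would support the air samples as a reflection of local infections.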